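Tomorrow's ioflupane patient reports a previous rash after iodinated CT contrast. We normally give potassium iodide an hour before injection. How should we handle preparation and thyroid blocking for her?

Give the potassium iodide as usual. Contrast reactions are directed at the contrast molecule rather than iodine, so her rash is not a contraindication to iodide or ioflupane, and she needs no steroid or antihistamine premedication.

1. Call her today to establish the severity and ask about reactions to ioflupane or potassium iodide itself. Previous serious hypersensitivity to ioflupane is a contraindication. Have the physician review any history of anaphylaxis, blistering or mucosal involvement.
2. Ask about dermatitis herpetiformis, hypocomplementemic vasculitis and thyroid disease, particularly hyperthyroidism or nodular goiter, since iodide can aggravate these.
3. Check for interfering drugs, including amphetamines, methylphenidate, bupropion, modafinil and cocaine. Any washout needs the prescriber's agreement and may mean rebooking. Levodopa can continue.
4. Give your usual dose, typically 120 to 130 mg of potassium iodide, at least an hour before injection.
5. Inject slowly over at least 15 to 20 seconds, with the usual emergency drugs available, and observe her for about 30 minutes. Encourage fluids and frequent voiding, and image at three to six hours.

If she cannot take iodide, use potassium perchlorate 400 mg at least an hour beforehand, checking stock today. If neither is suitable, the physician can reasonably proceed unblocked, as the thyroid dose is small.

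Record the specific contrast agent in her notes so that this doesn't become an "iodine allergy."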